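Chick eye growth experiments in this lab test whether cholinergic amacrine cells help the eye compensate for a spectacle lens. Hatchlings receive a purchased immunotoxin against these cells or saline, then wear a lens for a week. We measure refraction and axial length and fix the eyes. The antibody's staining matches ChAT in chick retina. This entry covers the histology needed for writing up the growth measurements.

1. Test calretinin and calbindin on control chick retina, and choose markers that cover its horizontal cells. These cells are the priority because a conjugate can deplete them as badly as its target without ever staining them. Killing depends on uptake and susceptibility in life.

2. Section vertically at matched eccentricities, using eyes fixed at the final measurement. Looking only at the target's neighbors and the photoreceptors could miss the worst damage.

3. Label with ChAT, your chosen markers and a ganglion cell marker. Add DAPI to measure thinning.

4. Score classes individually by depth and morphology, since abundant amacrine cells would swamp horizontal cells in a total.

5. Average cells per millimeter within each bird, then compute 1 − (treated density / control density). Judge each loss against the cholinergic loss, because small groups make significance tests insensitive.

6. Verify unexpected deficits with another marker to distinguish death from weaker expression.

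7. Ascribe growth changes to the treatment if other classes are substantially depleted or horizontal cells went uncounted. A cholinergic role then needs a more selective test.

This precaution rests on limited ferret evidence, and only your counts will show whether chicks are affected.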